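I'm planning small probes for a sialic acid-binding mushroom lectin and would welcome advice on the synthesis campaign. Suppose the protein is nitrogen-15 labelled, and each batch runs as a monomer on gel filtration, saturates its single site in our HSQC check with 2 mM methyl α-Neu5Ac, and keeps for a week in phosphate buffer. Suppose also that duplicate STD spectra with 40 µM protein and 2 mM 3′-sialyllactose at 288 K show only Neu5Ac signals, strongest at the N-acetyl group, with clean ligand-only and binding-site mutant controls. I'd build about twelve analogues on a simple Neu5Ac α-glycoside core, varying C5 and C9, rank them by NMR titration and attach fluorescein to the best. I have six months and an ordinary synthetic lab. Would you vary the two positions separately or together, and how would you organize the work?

The main thing your design needs is for Neu5Ac to bind without the lactose. STD alone could not establish that, since a residue can contribute affinity while receiving little saturation. But methyl α-Neu5Ac already saturates the site in your HSQC check, which validates the stripped-down core and suggests a dissociation constant of a few hundred micromolar or better. The ligand-only and mutant controls make direct irradiation and nonspecific binding unlikely, and a monomer that keeps for a week should titrate cleanly.

The strong N-acetyl signal could indicate a snug pocket, so larger C5 groups risk losing binding. That is a question for the series to answer, with mostly small changes there and bolder ones at C9. The two substituents point in different directions, so I would expect roughly additive effects, though I am less sure of that than of the core. Changing both at once could hide a gain at one behind a loss at the other.

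The dye also needs somewhere to go. Both methyl and lactose are accepted at the anomeric position, making it a reasonable exit for a spacer. Very tight binders could become hard to rank at NMR protein concentrations, but any such compound would deserve labelling anyway.

I would go ahead, varying the positions separately and then combining the winners. Spend six weeks making a gram-scale α-glycoside with a short protected amine linker, which serves as your reference. Over the next ten weeks, make four or five C5 amides from the free amine, such as propionyl, glycolyl, fluoroacetyl and cyclopropanecarbonyl, and five C9 amides through the 9-azide, including aromatic ones. Titrate them by HSQC as they arrive. Use month five for two or three combinations, and month six to attach fluorescein to the best and measure the finished probe's binding.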